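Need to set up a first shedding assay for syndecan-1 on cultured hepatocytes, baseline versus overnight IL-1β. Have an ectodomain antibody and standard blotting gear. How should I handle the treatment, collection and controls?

Wash confluent hepatocytes and treat triplicate wells with 10 ng/mL IL-1β or vehicle for 16 hours in a small volume of serum-free medium. Include 1 µM PMA for the last hour as a positive control, IL-1β plus 10 to 25 µM GM6001 to test metalloproteinase dependence, and medium alone.

Collect on ice with protease inhibitors, then spin at 300 g and 10,000 g. Check LDH release to exclude cell death, and keep lysates for normalization and cellular syndecan-1, since expression may change too.

Dot blot a dilution series onto cationic nylon, which retains proteoglycans well, and compare within the linear range. For a Western, concentrate the medium and digest with heparinase III and chondroitinase ABC first, or you'll get a smear. If the signal is too faint, switch to an ELISA.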